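Mitochondria in cut Arabidopsis leaves measure longer after a two-hour soak in MitoTracker Red than they do in unstained leaves expressing a fluorescent reporter. Staining wild-type tissue this way therefore gives a misleading baseline for normal length. Agreement between batches cannot expose this bias, because every batch goes through the same procedure.

**How should I measure normal length?**

Use unstained plants expressing a mitochondrial reporter, such as the matrix marker SHMT-roGFP2. Mount and image each leaf in under four minutes, without soaking it first. The cost is that you must transform or cross the reporter into each line you compare.

**Is the dye itself responsible?**

The cause is unknown, and there are two untested explanations. The dye may bind nonspecifically or alter membrane potential. Alternatively, the soak may be responsible, since cut leaves left submerged, dark and still could run short of oxygen. Fresh reporter tissue avoids both the dye and the soak, so it works either way.

**What if I need to measure length with the dye?**

Compare three matched groups of reporter plants: freshly mounted, stained, and soaked identically without dye. Measure blind, using the dye channel for stained leaves and the reporter channel otherwise. Keep your protocol only if stained and fresh lengths agree closely enough to exclude any difference that matters. If the dye-free soak lengthens mitochondria, try shortening or aerating it. If only staining does, try less dye. Retest after either change. Agreement between soaked groups is insufficient, because both could be elongated.

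**Does this apply to every staining protocol?**

The bias is established for halved Arabidopsis leaves submerged in a nominal 300 µM dye with 0.01% Tween20 for 2 to 2.5 hours, in darkness without agitation. Usual doses are nanomolar, but a lower dose is no guarantee, because the soak could be responsible. Check other doses, staining times, tissues, dyes and species before trusting their lengths.

**When is the dye still the right choice?**

It is suitable for showing that a cell layer contains mitochondria. It also detects the strong elongation caused by high light when groups are stained identically, although it may misjudge the size of that change. Stagger samples to match their staining times, because practical experience is that longer incubation increases length. Use the dye for such questions, and use freshly mounted, unstained reporter leaves when you need true lengths.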